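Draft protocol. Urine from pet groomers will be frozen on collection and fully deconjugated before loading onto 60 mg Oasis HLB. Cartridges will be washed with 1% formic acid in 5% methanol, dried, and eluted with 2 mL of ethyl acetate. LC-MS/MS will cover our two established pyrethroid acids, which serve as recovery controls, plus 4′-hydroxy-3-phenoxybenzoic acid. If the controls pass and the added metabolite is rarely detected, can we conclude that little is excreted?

Comments. Most reviewers would ask whether the metabolite is hiding as a conjugate, but full deconjugation covers that.

My concern is that some compounds are vouching for another through a step that sorts by binding. Whatever attaches differently may end up in the waste while the controls look healthy. Cultured mouse intestine misleads in this way: it sheds its villi into the medium, and the remaining tissue gives sound reference genes although the response has gone with the villi.

Your established acids are those reference genes. The new metabolite has a phenol group that they lack, and with these solvents HLB delivers only about a tenth of it, possibly because ethyl acetate cannot dislodge it. Rare detection would therefore not establish low excretion. Bond Elut Plexa recovers this compound essentially completely, but can do far worse on polar neutrals, so please add these steps.

1. Test both sorbents with the full panel in pooled urine, each with blanks, three pre-extraction spikes and three post-extraction spikes.
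2. Calculate recovery as 100 × pre-extraction area / post-extraction area, using a labelled analogue if the pool contains the metabolite.
3. Look for missing analyte in the load effluent, the wash and a second elution with methanol.
4. Choose the sorbent, and only then set spike levels and establish the detection limit.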